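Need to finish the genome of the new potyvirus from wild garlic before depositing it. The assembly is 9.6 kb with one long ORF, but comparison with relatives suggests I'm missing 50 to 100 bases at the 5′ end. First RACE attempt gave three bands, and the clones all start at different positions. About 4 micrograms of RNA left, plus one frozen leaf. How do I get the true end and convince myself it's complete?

Your staggered clones probably reflect premature reverse transcription stops or broken RNA. I'd repeat with tailing RACE, since the VPg defeats cap-dependent kits.

- Use 1 microgram of RNA, denatured at 65 °C, with a specific primer about 300 bases from the known end and SuperScript IV at 55 °C.
- Purify the cDNA and tail separate halves with dC and dA, so the terminal base is unambiguous.
- Run nested PCR and sequence ten clones from each longest product.

Accept the end when both tails and an independent cDNA agree, ideally on the A-rich start typical of potyviruses. Leader lengths vary, so agreement matters more than size.

If starts still scatter, extract half the leaf and try template switching. First, though, remap your original reads, as overhangs may supply the missing bases.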